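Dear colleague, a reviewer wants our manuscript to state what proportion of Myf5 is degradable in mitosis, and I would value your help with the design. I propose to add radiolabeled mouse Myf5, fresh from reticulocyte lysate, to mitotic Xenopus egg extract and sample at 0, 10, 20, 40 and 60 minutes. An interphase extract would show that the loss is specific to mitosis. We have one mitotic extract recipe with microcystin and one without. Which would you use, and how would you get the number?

Use the recipe without microcystin, and, most importantly, assay dephosphorylated Myf5 alongside your fresh translation. Reticulocyte lysate delivers Myf5 already phosphorylated. In mitotic egg extract, that material reaches a stable, hyperphosphorylated form sooner and is degraded less completely than phosphatase-treated material, so your present design would give the reviewer an underestimate. Microcystin inhibits the extract's phosphatases, and in its presence even treated Myf5 shifts rapidly.

1. Divide a single translation into three portions, and set one aside untreated.
2. Incubate the second with agarose-bound alkaline phosphatase for 30 minutes at 37°C. Use enough to bring all the Myf5 down to its fastest band.
3. Incubate the third in the same way with plain beads. This mock reveals the effects of warming and handling.
4. Remove beads and free label by passing every portion through a desalting spin column, such as BioSpin6, equilibrated in 20 mM Tris-HCl, pH 7.5.
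5. Mix 2 µL of each with 18 µL of the same mitotic extract at 25°C, and take your five samples.
6. Run an SDS gel, sum all Myf5 bands in each lane, and divide by the corresponding sum at time zero. Expect the slowest band to appear even after treatment, which only delays it.
7. Compare final levels and rates, then repeat, because lysates and extracts vary.

Untreated translation is fine for showing the contrast with interphase extract. For the proportion degraded, describe your values as properties of the extract assay, since it is unsettled which preparation better represents Myf5 in cells.

Should all three portions agree, quote the untreated value. Should the mock differ from untreated protein, judge the phosphatase effect against the mock. If the phosphatase portion alone stands apart, give the reviewer both the treated and the untreated result.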